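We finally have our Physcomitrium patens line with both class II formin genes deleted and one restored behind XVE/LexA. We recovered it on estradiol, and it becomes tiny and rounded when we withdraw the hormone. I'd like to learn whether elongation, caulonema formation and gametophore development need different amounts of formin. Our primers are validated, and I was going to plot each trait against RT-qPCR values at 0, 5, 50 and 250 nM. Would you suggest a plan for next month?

Change the concentrations before anything else. All three traits could be back by 1 nM, leaving your induced cultures indistinguishable. Because as little as twice the estradiol can produce a new developmental state, make media at 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. Those values are borrowed from ROP2 rescue, so be ready to move them in twofold increments for formin.

Retain 5 nM and replace your two highest doses with 1 µM. Some lines only peak there, so wait for that plate before concluding that rescue has stalled. If it raises expression or improves growth, fill in the gap above 1 nM.

Transfer protoplasts after two days' regeneration, treating wild type identically. Measure elongation and caulonemata five days later, then continue on ammonium-free medium at unchanged doses for gametophores at week four.

Plot the traits against dose and report their order of return, as your lowest samples may be indistinguishable by RT-qPCR. Use the primers to compare the transgene with both wild-type genes added together, since its maximum could be lower or harmfully higher.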